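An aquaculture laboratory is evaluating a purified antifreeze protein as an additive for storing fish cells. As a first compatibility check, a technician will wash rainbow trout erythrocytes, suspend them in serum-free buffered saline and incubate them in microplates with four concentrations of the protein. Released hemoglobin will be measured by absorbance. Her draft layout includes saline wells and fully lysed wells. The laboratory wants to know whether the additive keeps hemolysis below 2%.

**1. Can this layout show that the additive meets the limit?**

It cannot do so reliably. Washing removes the plasma proteins that help stabilize red cells, so some cells may break in saline alone. An added protein can reduce this loss, probably by coating the plastic and protecting membranes, even while doing some damage of its own. Subtracting saline then conceals that damage. The amount missed is roughly the gap between saline and inert-protein wells as a share of full lysis. Even a gap of one fiftieth is as large as the whole limit.

**2. What should she run and calculate?**

The essential change is to let an inert protein define 0%. She should pair each additive concentration with equimolar bovine serum albumin (BSA) in identical saline. If the antifreeze protein is much smaller than BSA, she should include equal mass concentrations too.

She then runs the additive, BSA, saline and complete-lysis wells side by side, measuring supernatant absorbance at time zero and after incubation. For each pair, the final readings give:

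Hemolysis (%) = 100 × (additive − BSA) / (complete lysis − BSA).

This is the value to compare with 2%. Saline is listed separately.

**3. Which checks make the answer trustworthy?**

The evidence for protection is mainly practical experience, and its size in trout cells should not be assumed. She can measure it by comparing saline with BSA. If they agree, either baseline will do.

If BSA wells rise far above their starting value, she should adjust the BSA concentration, draw fresher blood or incubate for less time. A small signal above BSA needs a concentration trend and another control, such as a second inert protein, since weaker protection can resemble lysis. Finally, if she puts carrier BSA in every well, she must also test without it, because albumin binds and inhibits some lytic agents.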